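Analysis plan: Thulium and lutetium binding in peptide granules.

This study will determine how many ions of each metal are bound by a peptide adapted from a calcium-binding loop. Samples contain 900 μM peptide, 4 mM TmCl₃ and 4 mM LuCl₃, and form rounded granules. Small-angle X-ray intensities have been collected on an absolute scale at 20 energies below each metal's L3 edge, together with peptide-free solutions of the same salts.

At each edge, we will fit the nonresonant, cross and resonant terms jointly to spheres containing peptide·Lnₓ, peptide-free LnCl₃ and water. Salt concentrated within granules persists after blank subtraction, so a homogeneous model could exaggerate binding roughly tenfold.

Total metal density will be xn₁ + n₂, where n₁ and n₂ are the number densities of complex and salt. Only x will be reported as bound. Because the salt is inferred and the division is not unique, we will vary the parameter bounds and check washed pellets by ICP-OES and ultraviolet absorbance.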